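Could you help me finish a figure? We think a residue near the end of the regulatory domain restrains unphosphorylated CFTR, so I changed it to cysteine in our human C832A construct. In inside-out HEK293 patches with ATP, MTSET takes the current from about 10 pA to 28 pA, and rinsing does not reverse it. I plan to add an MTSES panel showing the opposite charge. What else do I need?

C832A itself typically gives two to three times more current after MTSET, before or after PKA, so your persistent rise does not establish labeling. Responsive sites tend toward ten- to twentyfold before PKA. Run plain C832A identically, subtract leak, and divide post-MTSET current by ATP-only current. Claim the residue as responsive only if its ratio is significantly larger. Skip the MTSES panel, because 50 µM strongly and irreversibly suppresses the background, which could masquerade as a charge effect. Not every lab sees these responses, so verify both in your parent construct.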